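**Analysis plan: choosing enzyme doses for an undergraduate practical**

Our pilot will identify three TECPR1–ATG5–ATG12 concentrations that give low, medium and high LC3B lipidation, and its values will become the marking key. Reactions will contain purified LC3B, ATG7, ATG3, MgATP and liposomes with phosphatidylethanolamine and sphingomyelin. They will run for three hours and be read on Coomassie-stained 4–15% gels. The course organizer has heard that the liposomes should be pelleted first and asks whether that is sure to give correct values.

Pelleting is workable, but exact values are not guaranteed, since its accuracy has not been compared with that of other readouts. We will use it because ATG7 and ATP produce a soluble LC3B species that runs with LC3B-II. Whole-reaction lanes would inflate the key and could make an ineffective dose look useful.

Each dose will have a partner tube without ATG3, which retains that species. A tube without ATP loses both fast products and cannot reveal the overlap.

Before adding sample buffer, we will spin all tubes at 68,000 rpm for 15 minutes in a TLA100.1 rotor and remove the supernatants completely. Both fractions will be brought to one final volume and loaded equally. If liposomes sediment poorly, we will try spinning longer.

Percent lipidation will be 100 times the fast pellet band divided by all LC3B in the two fractions, minus the same percentage for the partner tube. We will choose the doses and write the key from those values, and students will follow the same procedure.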